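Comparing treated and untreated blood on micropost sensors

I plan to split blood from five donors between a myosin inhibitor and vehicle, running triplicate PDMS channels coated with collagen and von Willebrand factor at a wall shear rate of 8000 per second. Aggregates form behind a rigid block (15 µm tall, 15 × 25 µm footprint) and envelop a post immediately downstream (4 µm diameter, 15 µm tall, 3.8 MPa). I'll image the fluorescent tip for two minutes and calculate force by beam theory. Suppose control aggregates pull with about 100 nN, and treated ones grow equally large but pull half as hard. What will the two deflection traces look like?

Your post's stiffness sets the scale. For a load at the tip, k = 3πEd⁴/(64L³), which gives about 42 nN/µm. A 100 nN pull therefore moves the tip about 2.4 µm, and 50 nN moves it about 1.2 µm. Both are easy to track, and the larger is only 16% of the post's height, so linear beam theory remains a reasonable approximation. If the aggregate grips along the shaft, both movements will be smaller and the tip-load formula will underestimate force, but similar aggregates should preserve the ratio.

The competing force is drag. With a viscosity of roughly 3.5 mPa·s, the wall stress is about 30 Pa, which could put a few tens of nanonewtons on an exposed post. Yours sits immediately behind a much wider block of equal height, so I would roughly estimate a few nanonewtons. The growing aggregate catches additional flow, perhaps 10 nN over a few hundred square micrometres, but the block and floor bear much of that. Drag also pushes downstream, whereas contraction pulls upstream. It would need to approach 50 nN at the post to hide the treated signal, and a likelier 5 nN would only shift the apparent ratio from 0.50 to 0.47.

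Both traces should start near baseline, lag while platelets accumulate and bridge the gap, and then rise as the tip moves toward the block. Controls should reach roughly 2.4 µm of tip-equivalent deflection, with treated samples climbing less steeply to about 1.2 µm. Neither need have plateaued by two minutes.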